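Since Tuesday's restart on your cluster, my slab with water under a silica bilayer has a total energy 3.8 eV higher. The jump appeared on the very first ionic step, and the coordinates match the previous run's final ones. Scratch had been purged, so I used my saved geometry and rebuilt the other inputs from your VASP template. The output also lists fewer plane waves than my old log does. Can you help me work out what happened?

Most likely, the rebuilt inputs lowered your plane-wave cutoff. For the same cell and k-point, fewer plane waves means a lower ENCUT, and a smaller basis raises the energy immediately without any atoms moving. I can't see the template or your files, but it may set a lower value or omit ENCUT, in which case VASP uses the largest ENMAX in POTCAR, normally 400 eV with standard oxygen.

Pause the job and copy the old log somewhere safe. If it is an OUTCAR, run this on both versions:

`grep -E "ENCUT|ENMAX|TITEL|PREC|NKPTS|NELECT|IVDW" OUTCAR`

If ENCUT differs, set the old value explicitly. If the TITEL lines differ, restore the original potentials too, in POSCAR species order, because a softer oxygen potential changes both the default cutoff and the energy.

If the cutoffs match, compare the lattice vectors and scale factor, since identical fractional coordinates can hide a smaller cell. Then compare the k-point mesh and centring, as plane-wave counts are listed per k-point.

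The template may have changed several things at once. In particular, losing the dispersion correction could itself cost several eV in this system, although it wouldn't alter the plane-wave count. Check the functional, spin, smearing and dipole correction as well.

To confirm, run a single point on the saved geometry with the restored settings, NSW = 0, ISTART = 0 and ICHARG = 2. It should match the old final energy within a few meV. Losing WAVECAR and CHGCAR normally costs only time, but if a gap remains, check electronic convergence and magnetic moments. If your old log doesn't record the cutoff, try likely values such as 450, 500 and 520 eV until the plane-wave count matches.

Once the energies agree, resume from the geometry saved before Tuesday and leave the intervening energies out of any comparisons. Keep INCAR, KPOINTS and POTCAR with it outside scratch.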